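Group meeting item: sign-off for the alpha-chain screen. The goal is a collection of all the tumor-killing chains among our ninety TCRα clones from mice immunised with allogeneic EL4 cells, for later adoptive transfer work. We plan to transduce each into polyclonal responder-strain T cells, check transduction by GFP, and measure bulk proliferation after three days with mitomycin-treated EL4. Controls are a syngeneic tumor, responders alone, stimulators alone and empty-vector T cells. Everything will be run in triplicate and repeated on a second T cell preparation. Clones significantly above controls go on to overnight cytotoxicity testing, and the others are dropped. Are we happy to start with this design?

The goal is to recover every killing chain, so the costly error is a false negative at the first step, after which a clone is never examined again. The design therefore depends on whether killers reliably raise bulk proliferation.

Several concerns are already covered. Mitomycin and the stimulator-only wells deal with tumor growth, the syngeneic tumor addresses specificity, and GFP exposes failed transductions. Each alpha chain will pair productively with only some endogenous beta chains, which dilutes the signal, but that same pairing would operate in the eventual transfer product. Native alloreactivity raises the background, although the empty vector measures it.

The harder issue is what the responders do to the stimulators over three days. T cells are normally activated for transduction, so many will enter the assay already able to kill. A chain that confers strong recognition could let them destroy the EL4 cells early, and arrested stimulators cannot replace their losses. Those wells would lose their antigen, while empty-vector wells keep theirs for longer and continue their ordinary allogeneic response. Strong restimulation of recently activated T cells can also kill the responders themselves. An excellent killer could thus score at or below the control on day three.

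Triplicates and a second preparation would reproduce this bias, and none of the controls reveals whether the targets survived. How many chains would be affected is uncertain, but the risk is credible and falls on the very clones being sought. Ninety constructs are also few enough to test directly.

The design should not be signed off with proliferation as the gate. All ninety should go into the overnight cytotoxicity assay, with the empty-vector and syngeneic controls retained and effector numbers matched for GFP-positive cells. Proliferation can be recorded as a secondary property, but no chain should be dropped for lacking it.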